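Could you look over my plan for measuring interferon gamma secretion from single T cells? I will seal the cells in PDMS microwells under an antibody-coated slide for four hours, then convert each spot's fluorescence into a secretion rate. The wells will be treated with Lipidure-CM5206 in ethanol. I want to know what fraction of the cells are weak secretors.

Each spot records only the cytokine that reaches the slide, so any captured by the walls makes a cell look weaker. In PDMS channels, Lipidure applied from pure ethanol can leave albumin adsorbing as it does on bare walls. That is a reason to check your wells.

Make the polymer up at 0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform, which reduces albumin adsorption in channels. Chloroform is toxic and swells PDMS, so try a brief exposure on a spare array in the fume hood, and see that the wells keep their shape and still seal. Dry thoroughly, then autoclave at 120 °C for 20 min.

The benefit is established for albumin at 0.23 mg/mL, and may not carry over to a scarce cytokine. Load cell-free wells with interferon gamma standards spanning your expected range. After four hours, compare their spots with those from standards delivering the same amount per capture area without PDMS contact.

Coat from the mixture, and classify weak secretors only within the range where those standards show reproducible recovery.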